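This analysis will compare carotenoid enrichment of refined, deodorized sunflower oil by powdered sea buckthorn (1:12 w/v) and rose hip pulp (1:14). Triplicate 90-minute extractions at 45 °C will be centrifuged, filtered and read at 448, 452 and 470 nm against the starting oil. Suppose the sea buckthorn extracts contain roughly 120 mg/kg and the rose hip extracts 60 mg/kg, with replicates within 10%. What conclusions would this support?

Your unequal loadings favour sea buckthorn, but only by 14/12, or about 17%, against a twofold difference. Assuming an oil density of 0.92 kg/L and little volume change, you would extract roughly 1.3 mg per gram of sea buckthorn and 0.77 mg per gram of rose hip, still a 1.7-fold advantage.

The pigments also differ. Rose hips can contain substantial lycopene, which absorbs at longer wavelengths than the β-carotene and zeaxanthin esters of sea buckthorn. Their bands overlap broadly, however, and your 470 nm reading helps reveal that shift. A common absorption coefficient might bias the comparison by roughly 10–20%, well short of twofold, with samples diluted into the linear range. The overlap does mean that three wavelengths won't reliably quantify individual carotenoids.

You could conclude that both materials enrich the oil, and that this sea buckthorn preparation gives about twice the total carotenoid concentration under your conditions, or about 1.7 times the yield per gram. Report the values as spectrophotometric estimates, such as β-carotene equivalents. They describe what these batches release in 90 minutes at 45 °C, and don't establish total fruit content or the oil's storage stability.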